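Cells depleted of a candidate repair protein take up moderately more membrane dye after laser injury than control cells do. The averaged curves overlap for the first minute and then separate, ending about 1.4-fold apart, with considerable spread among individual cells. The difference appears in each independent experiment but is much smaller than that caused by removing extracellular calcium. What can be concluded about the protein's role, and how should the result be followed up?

The result suggests that the protein contributes to efficient repair, but it doesn't establish a direct or essential role. The late separation fits a defect in completing or stabilizing the seal, although early differences may simply be too small to detect. An effect well below that of calcium removal is expected, since calcium triggers several repair pathways and knockdown leaves residual protein.

Start with the individual traces. Compare late slopes and the fraction of cells reaching a plateau to learn whether all cells reseal slowly or a subset fails outright. Test the effect using independent experiments as the replicates, paired with their own controls. Check uptake in uninjured cells too, because altered endocytosis could also produce a late rise.

The most valuable next experiment is rescue with a knockdown-resistant construct at near endogenous levels, alongside a second siRNA. Score about 20 cells per condition blind in at least three experiments. If depletion is incomplete, a knockout will show whether the modest effect reflects residual protein.

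Ambiguous traces can hide failures, so if you have many, map cells on gridded dishes and score the fraction missing an hour after wounding. Unrepaired myotubes can detach, but this may not hold for your cells, so check with a viability dye and confirm that unwounded neighbors stay attached.

If the phenotype holds, add dye at intervals after injury to measure how long wounds stay open, image the tagged protein for recruitment, and confirm with glass bead wounding. Rescue together with recruitment would make a good case for a direct role.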